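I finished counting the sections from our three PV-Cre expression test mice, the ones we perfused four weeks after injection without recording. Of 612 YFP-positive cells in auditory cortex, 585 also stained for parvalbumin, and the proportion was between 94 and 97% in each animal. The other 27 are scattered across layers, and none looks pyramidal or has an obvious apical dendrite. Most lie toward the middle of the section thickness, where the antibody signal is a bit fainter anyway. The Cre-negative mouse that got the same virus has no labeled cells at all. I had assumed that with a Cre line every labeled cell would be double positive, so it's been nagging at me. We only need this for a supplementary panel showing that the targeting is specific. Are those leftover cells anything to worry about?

No, they're nothing to worry about. You have 95.6% colocalization, consistent across three animals, which is what good PV-Cre targeting looks like. Counts rarely reach 100%, because immunostaining misses some cells and parvalbumin levels vary, while even a little Cre can switch on strong YFP expression.

Your own observations point to the likely explanation. The unstained cells sit mostly where the antibody penetrates least, they don't look pyramidal, and the clean Cre-negative mouse argues against leaky virus. Your figure is therefore probably a slight underestimate, and I wouldn't restain or add animals for this.

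For the panel, show a representative field with YFP, parvalbumin and the merge, a plot with one point per mouse, and the Cre-negative section imaged at the same settings. Keep all 27 cells in the denominator. The legend could read: "Of 612 YFP-positive cells in auditory cortex, 585 (95.6%) were immunoreactive for parvalbumin (three mice, range 94 to 97%). No labeled cells were found in a Cre-negative mouse injected with the same virus."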